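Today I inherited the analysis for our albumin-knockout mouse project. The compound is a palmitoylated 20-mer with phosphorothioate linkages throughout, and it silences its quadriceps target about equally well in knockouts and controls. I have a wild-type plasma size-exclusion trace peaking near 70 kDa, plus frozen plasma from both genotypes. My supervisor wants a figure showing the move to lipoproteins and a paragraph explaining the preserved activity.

The phosphorothioate linkages are what catch my eye, because they bind proteins without help from palmitate. Histidine-rich glycoprotein (HRG) binds such backbones tightly and runs near albumin. There may be no move to draw, and even the wild-type peak is still unassigned.

I will titrate HRG, transferrin, albumin, HDL and LDL against 2 nM probe by fluorescence polarization, with and without palmitate. I also need each carrier's binding-site concentration C in both genotypes, since other proteins can roughly double in knockouts. Then I can rank them by w = C/Kd and sum w/(1 + Σw) within each elution window, setting albumin to zero for the knockout. I expect the main peak to stay at 60–80 kDa.

That expectation rests on little evidence, so I will run the frozen plasma with free probe and unconjugated controls, then deplete HRG and add it back. As for the paragraph, equal silencing does not show that albumin is normally irrelevant. Another carrier could be substituting, and we would need to test transport routes such as caveolin-1 separately.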